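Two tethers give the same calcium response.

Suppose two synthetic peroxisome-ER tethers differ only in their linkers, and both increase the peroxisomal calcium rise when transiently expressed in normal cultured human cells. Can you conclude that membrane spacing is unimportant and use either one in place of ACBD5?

Neither conclusion follows. Qualitative evidence from HeLa cells shows that linkers can also alter tether targeting and peroxisome position. A construct that is active in normal cells can also give no detectable rescue after ACBD5 depletion.

Image each variant against a peroxisome marker, with the sensor co-expressed, at similar total tether brightness. If localization differs, try matching cells on peroxisomal tether signal and position. Then test both variants and a non-bridging control under control and ACBD5 siRNA, assessing the tether-by-depletion interaction across independent transfections. Substitute only a construct that restores the rise after ER release.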